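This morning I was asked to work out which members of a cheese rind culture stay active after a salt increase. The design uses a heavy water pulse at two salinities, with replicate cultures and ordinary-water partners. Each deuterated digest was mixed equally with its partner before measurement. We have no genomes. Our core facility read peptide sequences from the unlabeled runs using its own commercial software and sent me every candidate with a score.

I shouldn't search that entire list. It will contain misreadings that weigh the same as real peptides and fit my spectra well enough to displace them. Decoys won't flag those, and removing them from the results would just leave holes. An active organism could look dormant.

I need to prune first. With Casanovo I'd begin above 0.99, but that number won't transfer to this software, so I'll try several thresholds near the top of its scale. Each pooled list gets its own complete search, without cleavage and at 1% FDR, followed by deuterium quantification. Only searching again lets a true peptide reclaim its spectrum, so I'll inspect the switches.

I'll keep the threshold giving the most labeled peptides that recur in at least two samples and match plausible rind organisms. A shorter list may well win. I'll also watch the fraction matching no reference, since I have no evidence yet for how this software behaves.

Then I can compare salinities, using lowest common ancestors with leucine and isoleucine merged and three replicated peptides per taxon.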